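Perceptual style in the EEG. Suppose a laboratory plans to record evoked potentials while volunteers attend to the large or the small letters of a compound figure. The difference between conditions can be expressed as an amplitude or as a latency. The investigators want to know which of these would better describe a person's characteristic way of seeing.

Most people would first correlate odd and even epochs and keep the more consistent index. However, that can misrank scores. In young adults' reaction times, blocked Navon bias retests near 0.4 after a week, whereas single-match Kimchi-Palmer bias, typically less consistent within a session, retests near 0.7. EEG indices therefore need their own check. Record 60-75 volunteers twice, a week apart, and bootstrap participants 1,000 times for both correlations. A low split-half from few epochs sets no ceiling, so choose an index that retests near 0.7.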